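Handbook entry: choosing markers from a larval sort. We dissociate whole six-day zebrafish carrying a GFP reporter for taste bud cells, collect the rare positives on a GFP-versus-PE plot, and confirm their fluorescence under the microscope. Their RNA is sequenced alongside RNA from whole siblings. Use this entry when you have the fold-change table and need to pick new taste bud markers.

Establish which organ makes each leading gene before you call it a marker.

1. Annotate the leaders by tissue. Suspect co-sorting if trypsin, elastase and chymotrypsinogen appear together. Abundant transcripts exclusive to a few stray pancreatic cells can outrank both true markers and stress genes.
2. Flag genes that follow that block across replicates, because they may share its source.
3. Find the known taste bud markers and pick candidates around their ranks, even a hundred or more places down. Background compresses the enrichment of modest transcripts.
4. Validate by in situ hybridization in intact larvae, expecting many candidates to fail. Running qPCR on the sorted RNA would only repeat any contamination.
5. Before sorting again, run GFP-negative siblings through the gate and image transgenic viscera. Autofluorescence and weak reporter activity can both pass gating and microscopy. Tighten the gate for the former, and remove the viscera or add a second label if enzymes remain enriched. These precautions are untested, so check their effect by enzyme qPCR on a pilot sort.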